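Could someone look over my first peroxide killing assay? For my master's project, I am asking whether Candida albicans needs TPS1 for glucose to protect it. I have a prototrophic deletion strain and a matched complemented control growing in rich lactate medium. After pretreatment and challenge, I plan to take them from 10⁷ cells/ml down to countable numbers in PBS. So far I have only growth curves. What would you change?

Replace the PBS with sterile 1 M sorbitol for both strains, including any quench or wash. Four transfers of 100 µl into 900 µl will give about 100 colonies per 100 µl plated. Spread promptly, and include earlier tubes for challenged samples.

The deletion strain survives PBS poorly, apparently because of the osmotic drop. Dividing by an unchallenged sample is no guarantee against this. If challenged cells were half as likely to survive dilution, your answer would be half the true value. Should glucose alter that imbalance, you could see protection where none exists and wrongly dismiss TPS1.

The evidence for this sensitivity is limited, so check it in a pilot. Leave untreated, pretreated and challenged cells of each strain in sorbitol, PBS or medium for 20 minutes, and express colony numbers relative to medium. Keep sorbitol unless it recovers poorly.

Next, titrate peroxide separately for each strain, going lower for the mutant, and hold that dose constant across pretreatments. Leave room to see survival fall, because glucose can protect the control while sensitizing the mutant.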